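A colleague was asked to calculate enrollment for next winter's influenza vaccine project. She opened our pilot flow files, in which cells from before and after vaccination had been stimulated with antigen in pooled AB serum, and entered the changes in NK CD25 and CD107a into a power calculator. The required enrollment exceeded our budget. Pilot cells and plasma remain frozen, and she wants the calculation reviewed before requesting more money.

Replace the endpoints before recalculating. Pooled IgG already supports both markers, leaving tiny vaccine differences, and CD25 follows IgG and type I interferon, not detectably IL-2. Power the cellular aim on the change in background-subtracted IFN-γ, remeasured in intact and protein G-depleted portions of one serum lot and stratified by cytomegalovirus status. Power the antibody aim, per vaccine type, on CD107a from identical baseline cells given pre- versus post-vaccination plasma. Intramuscular vaccination can raise that signal, but laboratories conflict, so confirm both effects with the leftover samples.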